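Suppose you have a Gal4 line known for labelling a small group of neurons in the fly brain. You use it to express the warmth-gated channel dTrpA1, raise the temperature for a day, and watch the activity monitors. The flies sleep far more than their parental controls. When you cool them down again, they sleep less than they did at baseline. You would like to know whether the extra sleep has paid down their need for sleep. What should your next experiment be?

Repeat the experiment with tsh-Gal80, which represses Gal4 in the ventral nerve cord, and ask separately whether each phase survives. Many lines we call brain drivers also label the cord. Brain cells can induce the sleep while cord cells cause the later loss, and together they look just like a rebound. Parental controls, video and arousal tests will miss this, because none tells you which cells are responsible.

First, cross your driver to UAS-dTrpA1, and also to a stock carrying both UAS-dTrpA1 and tsh-Gal80. Make driver-only and effector-only controls, with and without Gal80.

Second, image a GFP reporter in brain and cord, with and without Gal80, at identical settings. The cord must go dark while your target stays labelled, or the behaviour will be ambiguous. If your target itself expresses tsh, you cannot use this approach.

Third, run everything together, keeping your original sex and lighting: baseline at 22°C, 24 hours at 29°C, and at least one full recovery day.

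Fourth, for each phase, take the experimental flies' change from baseline and subtract the controls' change from baseline. Test directly whether Gal80 alters that effect. A lost significance star is not that test.

Now, if induction is just as strong but the drop disappears, the drop needs tsh-expressing cells, probably in the cord, and you should not call it homeostatic. I say just as strong because weaker induction could shrink a true rebound. If both phases remain, homeostasis is possible but unproven. If both go, you can credit neither to your brain target alone.

To pin down the brain region, activate drivers that share the off-target expression but lack your target. You also still need video and arousal tests to show that this is sleep. Real rebounds exist, and the evidence for this dissociation is narrow, so let the crosses decide for your line.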